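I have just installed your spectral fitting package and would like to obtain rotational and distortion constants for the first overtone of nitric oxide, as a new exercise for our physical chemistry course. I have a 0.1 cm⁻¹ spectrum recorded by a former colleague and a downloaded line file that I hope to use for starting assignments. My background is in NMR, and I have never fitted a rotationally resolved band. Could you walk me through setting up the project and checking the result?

Fit the spectrum as two subbands, since spin-orbit coupling splits nitric oxide's ground state into Ω = 1/2 and 3/2 components about 120 cm⁻¹ apart. As in NMR, you simulate, assign, then refine.

1. Load the spectrum as absorbance and pick peaks over roughly 3600 to 3820 cm⁻¹, excluding water and carbon dioxide lines.
2. Filter the line file to the main isotopologue and v = 0 to 2. Average the hyperfine and lambda-doubling components, which you won't resolve.
3. Set up each subband with half-integer J, starting from an origin of 3724, B″ = 1.70, B′ = 1.66 and D = 0.000005, all in cm⁻¹. Double primes mark the lower state.
4. Overlay the file, correct any calibration offset, and assign about ten clean lines on each side of each origin.
5. Fit the origin and both B values, then add higher J lines and free D.

Expect patternless residuals of about 0.01 cm⁻¹, effective B″ values near 1.672 and 1.720 cm⁻¹, and B′ about 0.035 cm⁻¹ lower. Isolated outliers are usually blends, while an origin out by about 3.4 cm⁻¹ means the J numbering has slipped by one.

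For comparison with published constants, fit both subbands together using a doublet Pi Hamiltonian, which should give B″ near 1.696 cm⁻¹. The separate fits make the easier student exercise.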